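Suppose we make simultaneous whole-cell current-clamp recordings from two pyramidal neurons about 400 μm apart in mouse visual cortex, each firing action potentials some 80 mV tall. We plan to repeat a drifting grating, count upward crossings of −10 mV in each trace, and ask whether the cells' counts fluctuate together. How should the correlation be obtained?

Write each trace as V = s + b, the cell's own voltage plus interference. A false count requires b to bridge the gap between s and threshold. For unsorted Utah array crossings in macaque V1, where unwhitened channels show many coincidences and call for whitening, that gap is only tens of microvolts.

Here, 80 mV spikes leave tens of millivolts on either side of threshold, dwarfing shared background or crosstalk. Each crossing is therefore that cell's spike. Threshold the traces separately and compute r = Cov(N₁, N₂)/√[Var(N₁)Var(N₂)] from the counts across repeats.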